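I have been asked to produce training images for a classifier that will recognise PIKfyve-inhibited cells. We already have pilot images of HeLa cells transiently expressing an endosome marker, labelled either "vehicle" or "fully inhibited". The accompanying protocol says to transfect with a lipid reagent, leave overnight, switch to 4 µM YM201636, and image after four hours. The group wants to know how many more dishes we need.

Before counting dishes, I need to trust the label "fully inhibited". That single switch would leave some transfection reagent behind, and YM201636 can fall out of solution in its presence. If the dissolved dose varied, I would be teaching the classifier that partial responses are complete ones.

Could I just keep the images with vacuoles? No, because even 100 nM causes mild vacuolation in HeLa cells over four hours. A dish could lose most of its drug and still pass.

I will therefore make a fresh batch. Every dish, including vehicle, gets at least three gentle 2 mL washes with warm complete medium. Only then will I add inhibitor, diluted in medium that has never met the reagent. I will look for particles against the transfected vehicle dish after dosing and before acquisition, and give the same drug medium to mock-transfected and untransfected cells. Particles or a weaker mock response will mean repeating with more washes.

The warning comes from bench experience, with no measured loss, so the pilot may be fine. I will hold it out of training until I can compare it with the washed batch, which I will also use to estimate dish numbers.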